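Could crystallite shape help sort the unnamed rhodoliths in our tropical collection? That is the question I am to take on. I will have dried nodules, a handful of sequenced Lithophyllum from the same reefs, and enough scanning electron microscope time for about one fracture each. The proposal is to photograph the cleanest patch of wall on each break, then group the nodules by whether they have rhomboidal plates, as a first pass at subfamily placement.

A micrograph records the wall of one tissue, and the tissues of one alga need not match. In air-dried Mediterranean Lithophyllum racemus and L. pseudoracemus, primary crystallites form orderly rhomboidal plates in the basal hypothallus, while those of the same individual look irregular in the perithallus and frequently in the epithallus. If our nodules behave similarly, choosing the cleanest patch could sort them by whichever tissue I happened to photograph.

The pattern isn't established in tropical species, and labs don't all get the same result. I'll therefore keep the conventional scoring site and test our own material.

First, I'll take a few sequenced specimens and image the walls where filaments adjoin, covering all three tissues on the same break without changing magnification. A colleague can conceal the tissue names while I score. Afterwards I'll compare the share of images with clear rhomboids in each tissue.

Second, I'll examine every unnamed nodule at the epithallus and the meristem immediately below. This is the biggest change to the proposal, because it makes the nodules comparable. I want the outer crystallites that run parallel to the membrane, with their faces towards me, as their edges would look like rods. Distinct rhomboids, backed by an inner layer of radial rods, will count as support for Lithophylloideae.

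Third, where those walls are ambiguous, I'll try the hypothallus as a second look that may or may not improve the sorting. The place to search is secondary hypothallus, where prostrate cells spread over an old reproductive chamber. In the Mediterranean pair its plates span about 0.3–0.4 µm, which gives me a starting scale. I can also inspect the original basal layer. I'll compare these images only with other hypothallial images.

Nodules with ambiguous surface walls and no exposed hypothallus will go in a tray marked "unresolved".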